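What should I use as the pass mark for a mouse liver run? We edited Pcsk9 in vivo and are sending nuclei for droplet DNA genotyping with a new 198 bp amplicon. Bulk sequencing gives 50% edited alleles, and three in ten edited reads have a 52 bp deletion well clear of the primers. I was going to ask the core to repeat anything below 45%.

That rule could have you repeating runs only to get the same answer. A short droplet amplicon may lose much of the signal from deletions larger than around 40 bp, however well the primers clear them. Set your initial expectation from the small indels alone: 50% × (1 − 0.30) = 35%. This is a planning estimate with a slim evidence base, so check it by sequencing the same nuclei preparation in bulk. If only the 52 bp allele is depleted, suspect detection bias. If it comes through fully, expect about 50% in future.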